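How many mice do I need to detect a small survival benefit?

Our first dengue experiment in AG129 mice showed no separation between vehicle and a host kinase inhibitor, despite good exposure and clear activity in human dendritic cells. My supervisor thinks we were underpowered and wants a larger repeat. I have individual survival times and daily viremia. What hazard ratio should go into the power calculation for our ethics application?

Test the inhibitor in macrophages from AG129 and wild-type mice before choosing any hazard ratio. A power calculation assumes there is an effect to find in that model. AG129 animals lack receptors for type I and II interferons, which a host-directed drug may require whatever its nominal target. In that case the true benefit could be zero, and no group size would help.

Derive both sets of cells from bone marrow, match the infection conditions, and stay below cytotoxic concentrations. Read out viral RNA and plaque titers, verifying that dengue grows well enough in the wild-type wells to reveal inhibition. Work out log10(vehicle / treated) for each strain's titers and test whether the treatment effect depends on genotype.

Should activity vanish in AG129 cells alone, spend the budget on primary human cells and receptor blockade. The blockade matters because differing strain backgrounds leave the cause uncertain. Should activity persist in both, the original negative is more credible, and any repeat should be powered for the smallest benefit worth developing. No activity in either points toward a cell-specific effect.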